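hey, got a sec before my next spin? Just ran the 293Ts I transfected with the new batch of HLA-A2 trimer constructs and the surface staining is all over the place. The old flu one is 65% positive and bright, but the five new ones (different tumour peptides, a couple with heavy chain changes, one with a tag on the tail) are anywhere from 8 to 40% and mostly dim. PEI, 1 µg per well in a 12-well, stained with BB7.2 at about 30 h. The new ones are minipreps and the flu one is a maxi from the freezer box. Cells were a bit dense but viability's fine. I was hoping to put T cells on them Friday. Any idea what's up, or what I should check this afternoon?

My bet is the minipreps, since endotoxin, salt and overestimated DNA all hurt PEI transfection, especially in dense cells. Weakly binding tumour peptides could also make dimmer trimers, and the heavy-chain changes could affect folding or BB7.2 binding, particularly around residue 107.

Check your gate first, though. 293Ts are naturally HLA-A2 positive, so unless yours are knockouts, you're measuring signal on top of endogenous A2. Compare medians against BB7.2-stained mock cells. If you have spare cells, stain for the tag, permeabilising if it's cytoplasmic. Few positive cells suggests poor delivery, while plenty of tag with little extra surface A2 suggests retention.

This afternoon, run the preps beside the maxi on a gel and retransfect at 60 to 80% confluence with 0.9 µg construct, 0.1 µg GFP plasmid and 3 µg PEI, including flu and GFP with empty vector. Low GFP tomorrow points to the prep. Good GFP with dim A2 points to the construct, which may need a disulfide trap or better peptide anchors. Start cultures tonight for endotoxin-free midis too.

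Friday is realistic if you transfect clean DNA by Wednesday, or Thursday at a push. Dim cells often stimulate well, but don't trust a negative result from a poorly expressed construct.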